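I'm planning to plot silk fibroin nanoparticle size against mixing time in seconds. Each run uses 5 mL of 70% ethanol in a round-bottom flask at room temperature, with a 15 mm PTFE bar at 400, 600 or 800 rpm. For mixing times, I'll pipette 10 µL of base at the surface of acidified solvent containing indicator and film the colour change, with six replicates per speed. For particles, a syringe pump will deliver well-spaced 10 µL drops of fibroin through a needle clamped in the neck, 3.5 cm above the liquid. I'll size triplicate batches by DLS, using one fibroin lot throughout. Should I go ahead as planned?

We want each time on the horizontal axis to describe the mixing that a fibroin drop experiences. For that, the dye and particle runs need the same flow, comparable liquids and an equivalent way of entering the bath. The flask, bar, speeds and drop volume match. Well-spaced drops should limit interaction between additions, one fibroin lot removes lot variation, and the replication is reasonable for three speeds.

Entry is where they differ, since the base is placed at the surface and the fibroin falls 3.5 cm. We can ignore that only if the fall is gentle compared with the stirring. Taking the square root of twice gravity times height gives an impact speed of about 0.8 m/s. The tip of a 15 mm bar moves at about 0.3 m/s at 400 rpm and 0.6 m/s at 800 rpm, so the drop arrives faster than the bar moves at any setting.

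Could that impulse be too brief to matter? A 10 µL drop is about 2.7 mm across, and 5 mL makes a pool only a centimetre or so deep, depending on the flask. Impact can drive the drop through much of that depth as a vortex ring, stretching it and delivering it near the bar just as desolvation begins. Gently placed base may instead linger in the surface swirl until stirring draws it down. We could then measure a strong dependence of mixing time on speed while the fibroin's early mixing changes much less. The discrepancy would probably be greatest at 400 rpm, distorting the shape of the plot, and replicates would not average it away.

The indicator will remain a measure of bulk mixing, and fibroin's viscosity makes it an imperfect mimic, but those are tolerable limits for a comparative axis. The delivery mismatch is a substantial and easily avoided risk. We should change the calibration before proceeding, delivering the base as single 10 µL drops from the same clamped needle, at the same height and landing position, and then run the particle batches as planned.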